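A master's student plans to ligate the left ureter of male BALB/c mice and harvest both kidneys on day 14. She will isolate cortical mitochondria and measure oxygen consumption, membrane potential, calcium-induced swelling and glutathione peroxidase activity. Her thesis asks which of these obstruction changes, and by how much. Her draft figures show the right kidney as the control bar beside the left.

**1. What would her draft figures actually measure?**

They would show (obstructed − sham) − (contralateral − sham), which equals the effect she wants only if the right kidney is unchanged. It is not. Its isolated mitochondria have about half the sham level of ADP-stimulated respiration on succinate, and about half the ADP-induced depolarization on that substrate.

Most endpoints will still separate the sides, but shared deficits will look smaller and may vanish. Two similar bars would not show that either kidney is healthy. The error can also run in reverse: mitochondrial glutathione peroxidase activity rises only contralaterally, which she could misread as a loss on the ligated side.

**2. Could one normal result justify keeping the right kidney as her control?**

No. Its respiration on pyruvate plus malate, steady membrane potential and mitochondrial protein yield all look normal alongside those defects. Each endpoint needs its own check. The right kidney is an acceptable substitute only where the confidence interval for its difference from sham excludes a meaningful change at day 14. A nonsignificant test alone does not show that.

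**3. How should she run and analyze the experiment?**

First, she should add sham-operated mice, harvest them on day 14 and ideally sample the matching sides.

Second, she should measure respiration on succinate plus rotenone as well as pyruvate plus malate, and record the potential's response to ADP.

Third, she should report swelling as absolute absorbance at 520 nm at equal protein concentration, including the value before calcium. Limited evidence suggests that both sides start similarly low. Her sham readings will let her check this, whereas normalizing to the starting value would erase the gap.

Finally, she should compare all three groups for every endpoint, accounting for kidneys from the same mouse. Each figure should have three bars, with sham as the control.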